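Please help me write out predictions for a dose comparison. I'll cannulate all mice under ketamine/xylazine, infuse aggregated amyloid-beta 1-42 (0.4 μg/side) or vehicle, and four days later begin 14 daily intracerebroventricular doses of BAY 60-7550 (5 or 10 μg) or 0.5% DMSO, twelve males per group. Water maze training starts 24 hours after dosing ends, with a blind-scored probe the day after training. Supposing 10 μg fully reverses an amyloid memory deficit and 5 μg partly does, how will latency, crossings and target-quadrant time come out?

Latency and crossings both depend on how well a mouse swims, so a motor effect could resemble a memory effect. For that to happen here, swimming would have to differ between groups at testing. Every mouse has the same surgery and infusion schedule, with about 18 days between surgery and training. Training also starts a day after the last small central dose, and the probe comes days later, so an acute drug effect is unlikely. This amyloid dose isn't expected to impair movement either. Your tracks will give swim speed anyway, and I would expect it to be similar throughout.

Escape latency should start out alike in all groups and fall with training. Vehicle-infused controls will improve quickly, while amyloid mice given DMSO will improve slowly and have the longest latencies on later days. The 10 μg curve should follow the controls, with the 5 μg curve in between.

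In the probe, controls and 10 μg mice should reach the former platform site soonest, cross it most often and spend well above the chance level of 25% in the target quadrant. Untreated amyloid mice should cross least and sit nearest chance, with 5 μg mice intermediate on each measure.

With twelve per group, the partial effect may not differ significantly from either neighbour, but the predicted order of performance is control ≈ 10 μg > 5 μg > amyloid alone.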